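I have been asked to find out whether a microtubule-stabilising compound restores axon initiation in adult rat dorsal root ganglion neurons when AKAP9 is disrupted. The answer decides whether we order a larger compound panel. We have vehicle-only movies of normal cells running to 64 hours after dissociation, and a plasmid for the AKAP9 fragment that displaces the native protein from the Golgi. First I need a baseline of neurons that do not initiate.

A rescue test needs blocked neurons that remain healthy. The fragment is usable at about 24–36 hours, but it reduces viability too much for these movies. Dying cells would make a useful compound look inactive. I will build the baseline with fluorescently marked CRISPR knockout of AKAP9, delivered before plating, which acts soon enough to block initiation through 64 hours. Depletion is only lightly documented, so I will stain sister dishes at 48 hours. Once survival matches non-targeting controls, I can compare compound with vehicle among viable, initially axonless knockout cells.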